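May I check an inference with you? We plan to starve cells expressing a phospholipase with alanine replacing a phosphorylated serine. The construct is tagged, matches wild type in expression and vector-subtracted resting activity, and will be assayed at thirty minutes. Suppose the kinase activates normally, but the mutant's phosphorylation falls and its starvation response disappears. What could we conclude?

You're relying on a mutation being selective, and collateral damage can make the targeted function seem necessary. A YAP mutation aimed at its partner TEAD, for example, also weakens association with SRF and falsely implicates TEAD.

For the corresponding mistake here, alanine would have to cripple the enzyme itself. It reportedly does so at Ser-505 of phospholipase D1, where glutamine is needed to preserve basal activity.

Your mutant, however, works normally at rest, which is exactly the condition under which alanine is suitable. Go ahead with it. That outcome would support the conclusion that phosphorylation of this serine drives the starvation response.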